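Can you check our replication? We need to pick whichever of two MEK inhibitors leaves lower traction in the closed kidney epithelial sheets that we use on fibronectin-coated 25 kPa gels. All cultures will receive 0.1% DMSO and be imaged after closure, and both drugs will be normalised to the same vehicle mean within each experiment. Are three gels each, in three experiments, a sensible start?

Solvent effects are the obvious worry, but your DMSO is equal throughout. You are also dividing by a living control, and when such a baseline drops, everything measured against it looks larger. Vehicle traction can fall steeply at closure, enough to make an inhibitor seem to switch from weakening cells to strengthening them.

That may well happen here, but it could change your choice only if the drugs had different denominators. Dividing both by one positive number preserves their order, and you are measuring in the state that you will use.

Your replication is a reasonable start. Compare the drugs within each experiment, calculate a confidence interval across experiments, and choose the lower if they separate.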